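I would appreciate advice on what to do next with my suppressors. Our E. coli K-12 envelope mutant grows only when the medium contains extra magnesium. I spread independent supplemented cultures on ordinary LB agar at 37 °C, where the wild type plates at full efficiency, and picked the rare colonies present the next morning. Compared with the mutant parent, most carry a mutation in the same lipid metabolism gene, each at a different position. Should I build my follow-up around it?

Yes, go ahead with that gene. Repeated hits can mislead when an assay also rewards improvement in normal cells, as days of spreading through soft agar can. Your selection asked only for an overnight colony on a medium where wild type already makes one, so sequencing plated wild type would add little.

Rebuild two alleles in the unselected mutant while maintaining the magnesium supplement, then measure plating efficiency without it. Also restore the original allele in a suppressor and check that magnesium dependence returns. If both tests agree, you can call it a suppressor gene.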